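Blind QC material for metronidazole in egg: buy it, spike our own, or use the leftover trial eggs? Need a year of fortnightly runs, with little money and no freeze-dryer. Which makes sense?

I'd use the leftover trial eggs, provided they are fresh or were frozen promptly. They cost nothing, and incurred residues test extraction better than spikes do. A month in the fridge can remove over half the metronidazole and more of its hydroxy metabolite, so assay any that have been sitting chilled to see whether enough of each remains, ignore their original values and discard anything spoiled.

Blend them with blank egg to make two levels, one near your decision limit and one a few times higher. Mix cold under subdued light and freeze single-use portions the same day, at −20 °C or colder. For 26 runs, about 50 tubes per level covers homogeneity, stability and repeats. Test ten in duplicate and set the targets over several runs after freezing. Have a colleague code the tubes, with some blanks mixed in.

You don't need a freeze-dryer, but you do need to verify stability. Both compounds should keep for a month at −20 °C, but a year is uncertain, so borrow some −80 °C space for reference tubes and compare them at one, three, six and twelve months.

If the trial eggs are unsuitable or the pool drifts, have a colleague spike blank egg on each run day from an independent stock. Buying everything makes sense only if you need certified values, but one or two surplus proficiency test units would be money well spent, as your own targets cannot reveal your own bias.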